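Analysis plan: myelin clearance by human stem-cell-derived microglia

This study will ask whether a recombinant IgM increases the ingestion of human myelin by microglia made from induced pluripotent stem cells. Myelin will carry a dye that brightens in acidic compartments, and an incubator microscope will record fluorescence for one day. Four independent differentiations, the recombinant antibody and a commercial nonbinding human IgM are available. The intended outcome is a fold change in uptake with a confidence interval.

Fluorescence accumulates as cells deliver myelin to acidic compartments, so each well reports basal uptake together with the effect of whatever was added. That includes nonbinding IgM, which can reduce the day-long signal. A reduction of one fifth would make an inactive antibody look 1.25 times as effective as its control. Our primary reference will therefore be vehicle.

**Layout.** Every plate will carry vehicle (V), nonbinding IgM (C) and recombinant IgM (T), all with cells and myelin. Both antibodies will be exchanged into the same preservative-free buffer and used at 20 and 80 µg/mL. Medium will contain 0.5% serum without heat inactivation to supply complement.

**Calculation.** We will image every two hours for 24 hours and integrate the background-subtracted signal. Each differentiation will yield T/V, C/V and T/C at each dose. Intervals will be exp(mean ± t × SE) of the natural log ratios, using the 95% t value for three degrees of freedom. Each antibody's vehicle-normalized dose slope will also be tested against zero.

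**Decision.** We will declare increased uptake only if the lower limit for T/V exceeds 1. We will call that increase specific only if the lower limit for T/C does too. Should T/C pass alone, we will record stimulation as unproven and examine C/V for suppression. All three ratios will be published.

**Verification.** A positive result will be followed by Fc blockade, which should reduce enhancement, and unrelated membrane cargo, which should remove it. Lysate CNPase will provide a second readout with its own vehicle and isotype groups, since the control's effect can vary with readout and duration.

**Uncertainty.** Support for suppression is narrow and may not extend to these cells. We will assume no value for C/V, and will add another nonbinding IgM if it differs from 1.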